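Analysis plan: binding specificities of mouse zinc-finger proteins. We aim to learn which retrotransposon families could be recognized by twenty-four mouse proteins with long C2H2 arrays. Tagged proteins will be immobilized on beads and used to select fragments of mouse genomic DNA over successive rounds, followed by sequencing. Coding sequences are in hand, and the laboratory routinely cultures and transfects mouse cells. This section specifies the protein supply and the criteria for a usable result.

Enriched reads arise when immobilized protein holds particular fragments through repeated washes. A tag can fluoresce, and a chain can run at the correct size, without the fingers doing this. Producing the protein in mouse cells would offer no guarantee either.

We will therefore express N-terminal eGFP fusions from SP6 vectors in coupled wheat germ reactions, using 5 µL per selection per cycle and zinc-supplemented binding buffer. Large proteins will also be tested as isolated arrays. For human arrays, wheat germ can be expected to succeed about half the time, roughly three times as often as cell lysate and further ahead of E. coli-based translation. The reason is unknown, and applying this to mouse proteins is an extrapolation. We will check it by processing matched constructs, including known binders, from wheat germ and lysate in one batch.

A usable result is an enriched motif confirmed by an independent assay or, failing that, a replicate. Fluorescence and blots will serve only to identify expression failures. Unsuccessful proteins will be retried from lysate, and remaining negatives reported as unresolved. Only confirmed results will be assigned to retrotransposon families.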